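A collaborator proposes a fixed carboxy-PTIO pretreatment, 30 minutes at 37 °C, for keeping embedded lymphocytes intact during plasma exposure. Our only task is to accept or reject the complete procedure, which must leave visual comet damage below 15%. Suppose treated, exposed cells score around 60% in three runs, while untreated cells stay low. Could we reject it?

A high score after a protective additive is ambiguous, since the additive may have failed or may have done the damage. Carboxy-PTIO can itself damage lymphocyte DNA despite protecting plasmid. Laboratories' findings vary with cells and assay, so anyone drawing conclusions about nitric oxide must check it on unexposed cells.

Your criterion, however, concerns total damage after the whole procedure. Whether the breaks come from plasma, reagent or both, the cells exceed the limit, and the low untreated scores show that they were sound to begin with. No further control could reverse that decision. Reject the procedure, and report that this pretreatment followed by this exposure fails the 15% requirement.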